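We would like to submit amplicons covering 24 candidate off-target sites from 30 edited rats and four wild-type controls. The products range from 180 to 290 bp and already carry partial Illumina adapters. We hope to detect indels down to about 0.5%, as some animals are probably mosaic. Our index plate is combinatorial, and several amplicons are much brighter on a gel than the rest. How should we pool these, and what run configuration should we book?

Pool the 24 amplicons within each animal, index those 34 pools, and book a MiSeq v3 run at 2 × 250 with 10 to 15% PhiX. That should average around 20,000 read pairs for each of your 816 products. Aim for at least 10,000, which gives 50 reads at 0.5%. Trim adapter read-through and merge the pairs before calling indels.

Balance the products before indexing, or the bright ones will take most of the reads. Ideally, quantify with a fluorescent plate assay and pool by molarity. If brightness is consistent across animals, measure a few and apply those volumes throughout. Bead clean, index with about eight cycles, clean again, and combine equally.

I'd buy unique dual indexes, because with combinatorial ones, reads misassigned from a heavily edited rat can resemble mosaicism in another. If you must use your plate, remove free index primers thoroughly and include unused combinations in the sample sheet to measure crosstalk.

Check that each first PCR had about 30 to 100 ng of genomic DNA and a proofreading polymerase, since depth cannot compensate for too few template copies. Use the four controls to set the background at each site, as homopolymers can exceed 0.5% unaided, and confirm borderline calls with a fresh PCR.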